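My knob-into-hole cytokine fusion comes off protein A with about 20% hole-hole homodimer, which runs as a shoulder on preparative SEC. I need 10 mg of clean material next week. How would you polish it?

I'd use high-resolution cation exchange with a shallow salt gradient. Assuming the cytokine is on the knob chain, the homodimer lacks it and will probably differ enough in charge to separate. Calculate both pIs first: a gap of 0.5 or more is encouraging. Start with 25 to 30 mg of protein A pool to allow for narrow cuts, and transfect more now if you're short.

Scout with 0.5 to 1 mg on a 1 mL Capto S ImpAct, SP HP or Mono S column. Load in 20 mM acetate, pH 5.0 to 5.5, below about 5 mS/cm, and run 0 to 500 mM NaCl over 30 column volumes. Then flatten the gradient around the peaks and scale to 5 mL, loading about 5 mg per mL of resin and collecting half-column-volume fractions. If the fusion's pI is below about 6.5, use Q resin in Tris at pH 8 instead.

Pool by nonreducing SDS-PAGE and analytical SEC, because hole-hole can adopt several conformations and appear in more than one peak. Exchange into your usual buffer, using SEC only if aggregate remains, then confirm by deglycosylated intact mass, looking for hole half-antibody too. Check endotoxin if it's going into animals or onto primary cells.

If the peaks overlap, try a pH gradient on the same column, then a mixed-mode resin such as Capto MMC ImpRes. Affinity is quicker if your design allows it: a tag or CH1 domain unique to the knob side lets hole-hole flow through. With no new resin available, run Superdex 200 with loads under 1% of column volume, keep the clean side of the peak and rerun the overlap, accepting that you may lose half.

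For the backup transfection, shift the DNA ratio toward the knob, trying 1.5:1 and 2:1, since the cytokine-bearing chain often expresses less well. Longer term, H435R/Y436F in the hole chain keeps its homodimer from binding protein A through the Fc.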